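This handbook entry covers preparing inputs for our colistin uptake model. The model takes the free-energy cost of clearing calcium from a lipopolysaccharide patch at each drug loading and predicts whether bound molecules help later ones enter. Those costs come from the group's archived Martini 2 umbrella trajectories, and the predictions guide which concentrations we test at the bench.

1. Map time-averaged calcium, core and headgroup-water densities over equal intervals in every window, because depletion can freeze all three, leaving sharp spots despite apparent convergence.
2. Compare phosphate root mean square fluctuations with the unbiased, drug-free value, since a drop corroborates freezing.
3. Find the onset separately for each loading. Colistin causes freezing at milder depletion, which could turn predicted cooperation into inhibition.
4. Export costs only from ranges mobile at all loadings, since others mix displacement with freezing.
5. Confirm the trend atomistically, because this restriction has not been validated.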